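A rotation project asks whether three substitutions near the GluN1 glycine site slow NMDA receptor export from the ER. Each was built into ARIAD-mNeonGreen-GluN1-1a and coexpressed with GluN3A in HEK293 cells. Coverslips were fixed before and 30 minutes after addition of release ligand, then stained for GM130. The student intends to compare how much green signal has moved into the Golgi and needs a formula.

Before release, fluorescence is spread through the ER, some of which overlaps the Golgi in an image. Afterward, cargo that lingers in the Golgi brightens that region relative to the remainder. This logic fails for GluN1/GluN2A, which can arrive at the surface with no visible Golgi buildup and then requires surface staining. These cells express GluN1/GluN3A, which does build up by 30 minutes, so the intended comparison is appropriate.

Draw a mask from GM130 and subtract background from the green channel. Expression level multiplies intensity throughout the cell, so it largely cancels in R = mean intensity inside the mask / mean intensity in the rest of the cell. Overlapping ER contributes even without export, so the quantity of interest is the increase in average R from 0 to 30 minutes. Compare that increase between each mutant and wild type across independent transfections. A smaller gain supports reduced early trafficking.

Reports from different groups are not uniform, so verify in these images that wild-type R rises, then score the mutants.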